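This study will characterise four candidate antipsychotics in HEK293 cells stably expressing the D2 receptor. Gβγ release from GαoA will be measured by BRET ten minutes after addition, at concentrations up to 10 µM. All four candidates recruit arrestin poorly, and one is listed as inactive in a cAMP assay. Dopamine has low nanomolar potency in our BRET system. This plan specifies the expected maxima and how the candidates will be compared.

We predict maxima of 95-100% of dopamine's for all four, including the cAMP-inactive candidate, because spare receptors let weak activation saturate this sensor. Modestly raising their earlier maxima would underestimate the plateaus. Fitted maxima will remain unconstrained.

Efficacy will be ranked by the less amplified Gαi1 response. Bias will be claimed only where operational-model transduction coefficients, log(τ/KA), differ significantly between pathways after subtraction of dopamine's values.

Because findings elsewhere are mixed, the weak agonist aripiprazole will serve as a check. If it equals dopamine's maximum, GαoA plateaus will be treated as saturated.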